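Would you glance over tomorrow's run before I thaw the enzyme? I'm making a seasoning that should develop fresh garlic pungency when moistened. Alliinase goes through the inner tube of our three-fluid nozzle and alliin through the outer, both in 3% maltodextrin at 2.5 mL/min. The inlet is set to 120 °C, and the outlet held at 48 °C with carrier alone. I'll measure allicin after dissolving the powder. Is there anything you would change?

Your alliinase is in the inner tube, which puts it where the droplet dries last. Alliin probably diffuses there quickly enough to be converted in flight, wasting it on allicin that won't keep. Expect a penalty of around a fifth, possibly more. Swap the lines so that alliin runs inside and alliinase outside, where early solidification should halt the enzyme. At your temperatures, in maltodextrin, enzyme damage is the lesser worry. The evidence covers few conditions, so dry a small batch each way and compare allicin an hour after dissolving.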